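Equal responses mean equal memories, a bee trainer might suppose. Yet honeybees can extend the proboscis to every component of a learnt blend, and reveal unequal learning only when the odours are diluted. Weak memories probably suffice for strong smells. An undemanding test cannot separate a little from a lot.

**Exercise.**

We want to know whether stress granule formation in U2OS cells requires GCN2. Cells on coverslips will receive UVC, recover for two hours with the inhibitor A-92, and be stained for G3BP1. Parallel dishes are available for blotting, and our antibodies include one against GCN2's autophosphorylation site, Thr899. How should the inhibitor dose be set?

**Solution.** Setting a dose means detecting lost activity, which an easily saturated signal conceals. Kinase activity corresponds to the memory, and Thr899 to the proboscis. The band can survive doses that block phosphorylation of the substrate eIF2α, perhaps because it needs minimal activity. Trying to erase it risks drug-induced stress that would confound the granule counts.

Unlike the bee trainer, keep your stimulus and change the readout. Since laboratories' findings vary, verify this locally with vehicle and twofold steps from 1.25 to 20 µM, with and without UVC. Select the lowest dose that prevents the rise in phospho-eIF2α (Ser51), relative to total, without elevating it in unstressed cells. Do not increase it to remove Thr899 signal or remaining granules, some of which form even after GCN2 depletion.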